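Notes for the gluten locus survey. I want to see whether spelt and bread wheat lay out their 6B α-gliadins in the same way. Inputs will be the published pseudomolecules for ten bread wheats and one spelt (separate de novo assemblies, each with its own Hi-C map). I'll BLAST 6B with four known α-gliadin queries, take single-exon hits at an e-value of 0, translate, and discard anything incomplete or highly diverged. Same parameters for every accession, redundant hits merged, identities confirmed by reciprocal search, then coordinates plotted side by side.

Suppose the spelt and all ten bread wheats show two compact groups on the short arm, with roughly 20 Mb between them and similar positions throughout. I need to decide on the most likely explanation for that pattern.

The obvious reading is that the 6B α-gliadins really occupy two separate clusters, in an arrangement that spelt and bread wheat inherited from a common ancestor.

Misplaced scaffolds could split a single cluster in such a repetitive genome, and with only one assembly that would be a reasonable worry. Here, though, the same error would have to occur eleven times, leaving similar positions and spacing each time. These are separate de novo assemblies, each with its own Hi-C data. Hi-C can leave local order or orientation uncertain, but contact frequency falls steeply with distance, so a block misplaced by 20 Mb should stand out. Collapsed repeats and my strict filtering could change the gene count within each group, but wouldn't move genes that far apart.

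The straightforward reading therefore holds. This spelt and the ten bread wheats share two clusters of intact α-gliadin genes about 20 Mb apart on 6BS, most likely produced by a duplication or rearrangement that occurred before these lines diverged.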